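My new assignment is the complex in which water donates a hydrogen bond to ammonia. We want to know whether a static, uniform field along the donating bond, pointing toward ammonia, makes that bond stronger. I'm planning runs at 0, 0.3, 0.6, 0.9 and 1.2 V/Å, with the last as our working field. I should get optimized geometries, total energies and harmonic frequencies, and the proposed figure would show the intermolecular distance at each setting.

That figure might not answer the question. In water and linear hydrogen fluoride dimers, binding rises above about 0.5 V/Å with almost no change in length. Neither the threshold nor the plateau is established for water with ammonia, so I'll measure strength by energy and see whether distance keeps up.

First, I'll optimize the complex at all five fields with CCSD/aug-cc-pVTZ, keeping the field along the donating bond, and calculate harmonic frequencies.

Second, I'll do the same for water alone and ammonia alone at every field, each with its dipole aligned. These are the jobs I most need to remember. Both molecules are stabilized by a field without any partner, and zero-field references would let that pass for hydrogen bonding.

Third, I'll calculate CCSD(T) energies for all three species, extrapolate to the complete basis set limit, and take:

D(F) = E_water(F) + E_ammonia(F) − E_complex(F).

This is the strength I'll report. A positive D(1.2) − D(0) means our working field binds the pair more firmly.

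Fourth, D includes the price of distorting and turning the molecules to fit together. At 0 and 1.2 V/Å, I'll redo the subtraction with each monomer in the same field but frozen exactly as it sits in the complex, orientation included. If this interaction energy trends with D, I need only D. If they part ways, I'll give both, explaining that D describes the pair's overall stability and the interaction energy describes the contact.

Fifth, I'll find how far the donor stretch has red-shifted from zero field and subtract the corresponding shift of free water, since the field acts on that bond directly too. A remainder that follows the energies adds support, but the conclusion will rest on D.

Finally, I'll plot distance against D. If the bond consistently shortens as binding grows, I'll keep distance beside D as a proxy over this range. If it stays flat or moves inconsistently, I'll put it in the geometry table and make D against field the figure.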